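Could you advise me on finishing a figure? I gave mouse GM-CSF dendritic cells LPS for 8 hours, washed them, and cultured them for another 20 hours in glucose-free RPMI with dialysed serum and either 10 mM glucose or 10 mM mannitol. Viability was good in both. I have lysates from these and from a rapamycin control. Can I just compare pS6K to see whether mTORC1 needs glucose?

Yes, make that comparison. It would be unreliable if you had replaced glucose with galactose, which lets these cells respire enough to leave AMPK inactive and mTORC1 running. Mannitol balances osmolarity without fuelling them, so your cells really were deprived of sugar.

Blot pS6K, pS6 and pACC, normalise each to its total protein, and use the rapamycin lane as the reference for inhibited mTORC1. If pS6K and pS6 drop while pACC climbs across independent cultures, report that sustained mTORC1 activity requires glucose under these conditions.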